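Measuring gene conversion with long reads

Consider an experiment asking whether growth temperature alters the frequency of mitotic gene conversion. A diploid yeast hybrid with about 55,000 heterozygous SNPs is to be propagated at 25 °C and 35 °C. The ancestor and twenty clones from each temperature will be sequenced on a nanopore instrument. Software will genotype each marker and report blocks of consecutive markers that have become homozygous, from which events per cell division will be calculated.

The most important choice is how many markers a block must contain before it counts. With short reads from the hybrid S288c/YJM789, blocks of ten or more SNPs are borne out by haploid spores of the same line. Smaller blocks, most notably those of two or three, sometimes include calls that are not, even when coverage is ample and mapping is strict. In this author's view, mistakes in genotyping the diploid are the likeliest source. Nanopore data have their own error patterns and may shift the boundary in either direction, so ten serves as an opening value to be calibrated.

First, record the number of supporting SNPs in every block. Physical length is no substitute, because ten markers can fit within 100 bp in a divergent region.

Second, calculate the rate at each temperature by dividing the number of blocks with at least ten SNPs by the total divisions along the sequenced lineages. Repeat with a minimum of two, and see whether the temperature effect changes.

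Third, compare about ten small blocks and a few large ones with independent genotypes. This matters most when the two calculations support different conclusions. Either sequence all four spores of a tetrad, which will all carry the same allele if the loss is real, or obtain Sanger traces from the clone and its heterozygous ancestor. Examine the whole block, as it may contain a true event alongside a discordant call.

Fourth, admit the individual small blocks that are verified. A general reduction in the minimum requires a more extensive sample than this initial check.

Finally, quote the minimum with every rate, since genuine conversions covering fewer markers are lost along with the doubtful ones. For the temperature experiment, compare the two groups at ten SNPs, and tabulate unverified smaller blocks separately as candidates.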